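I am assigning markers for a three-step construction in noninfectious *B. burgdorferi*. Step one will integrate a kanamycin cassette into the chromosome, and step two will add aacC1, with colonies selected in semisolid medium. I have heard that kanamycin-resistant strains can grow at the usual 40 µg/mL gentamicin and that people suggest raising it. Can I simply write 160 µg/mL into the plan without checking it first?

No, check it on the strain that step one produces. In sparse liquid culture, noninfectious B31 with PflgB-aphI on a shuttle vector does grow at 40 µg/mL and is stopped at 80, while B31 with aacC1 grows even at 640. The tolerance more likely comes from the cassette than from a chance mutation. Your integrated copy and semisolid medium might give more tolerance, less or none, so 160 is only a reasonable candidate.

Pour plates with gentamicin doubling from 10 to 320 µg/mL. Plate your intermediate, its unmarked ancestor and an aacC1 strain at the density you will use, and incubate them for the full selection period. You want a dose at which the intermediate forms no colonies and the aacC1 strain plates well.

During step two, include no-DNA plates and confirm colonies by PCR. If background persists, consider a streptomycin marker at 100 µg/mL. Write 40 into the plan if it stops the intermediate, and otherwise try the dose of 80 or more that your plates support.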